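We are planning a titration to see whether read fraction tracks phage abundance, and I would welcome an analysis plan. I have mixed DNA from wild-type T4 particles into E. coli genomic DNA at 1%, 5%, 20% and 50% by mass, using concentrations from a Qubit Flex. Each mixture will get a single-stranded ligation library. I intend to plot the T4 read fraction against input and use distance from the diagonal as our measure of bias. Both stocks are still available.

Fix the input axis first, or even a faithful library will give a curve that bows above the diagonal. T4 carries glucosylated hydroxymethylcytosine, which appears to lower Qubit readings about threefold. Your mixtures probably contain much more phage DNA than their labels say, and your library chemistry recovers it reasonably well.

1. Remove RNA and free nucleotides from both stocks. Take particular care with the bacterial DNA, since contamination would inflate its absorbance and spoil your reference.
2. Determine both concentrations by absorbance and on the Flex. Calculate k as the absorbance-to-Qubit ratio for T4 divided by that for E. coli. Use 3 until you have a measurement.
3. If you can, remake the series from the absorbance values and use those fractions without further correction.
4. If you keep the existing tubes, convert each nominal fraction f to k × f / (k × f + 1 − f). With k = 3, your points become about 2.9%, 14%, 43% and 75%. These already predict read shares, so leave genome length out.
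5. Plot mapped fractions against the revised inputs. At the low end, something like two to three and a half times nominal is consistent with the quantification error. The fold excess necessarily shrinks as T4 takes over the mixture.
6. To isolate any true library effect, run absorbance-balanced mixtures with wild-type T4 alongside matching ones with a less modified counterpart.

The last step is worthwhile because wild type may still convert less efficiently, leaving your points below the corrected line. The factor of three has little replication behind it, and absorbance is only an approximate reference, so favor your own k and remeasure it if you change dyes.

Finally, do not boost any of these samples by multiple displacement amplification. That could reduce T4's share a hundredfold or more relative to ligation.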